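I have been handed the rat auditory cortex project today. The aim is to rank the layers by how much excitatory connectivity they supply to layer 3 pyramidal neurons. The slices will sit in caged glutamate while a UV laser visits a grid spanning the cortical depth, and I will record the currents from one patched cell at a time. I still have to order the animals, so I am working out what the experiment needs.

Ordinarily I would rank the raw maps, but flashes also recruit parvalbumin (PV) interneurons, whose earlier spikes can silence excitatory neighbors unevenly across layers. Blocking GABA-A receptors would invite epileptiform bursts. I therefore need PV-Cre rats expressing halorhodopsin throughout the grid. I will apply 593 nm light from 7 ms before to 60 ms after each flash, verify that it stops PV spikes, and rank the layers from those maps. The supporting evidence comes from mice and is slim, so I will also map without yellow light and report each layer's ratio.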